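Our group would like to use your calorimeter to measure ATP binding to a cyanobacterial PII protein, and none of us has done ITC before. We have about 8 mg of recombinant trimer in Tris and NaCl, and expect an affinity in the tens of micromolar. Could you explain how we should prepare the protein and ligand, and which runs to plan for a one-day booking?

Start with 35 µM trimer (about 105 µM sites) in the cell and 2 mM ATP in the syringe. Assuming a 200 µL cell, each filling takes about 300 µL, or 0.4 mg, so you have plenty. A 1.4 mL cell needs about 2.5 mg per filling, so confirm the model when booking.

1. Dialyze the protein overnight against 20 mM HEPES pH 7.5, 150 mM NaCl and 5 mM MgCl2, and save 50 mL of dialysate. Tris is usable, but its large ionization heat complicates the enthalpy. Avoid DTT.

2. Check the UV spectrum a few days ahead, because PII can retain nucleotide. Excess absorbance at 260 nm calls for longer dialysis and also inflates your concentration estimate. Host ATP and ADP can survive dialysis and skew the fit, and your ATP blank won't reveal them. If the excess persists, extract an aliquot that has never received ATP with 80% methanol and measure both by HPLC. If they fill more than a few percent of the sites, strip with charcoal, dialyze and recheck.

3. Dissolve ATP in dialysate and match its pH to within 0.05 units, since a mismatch can swamp the binding heat. Measure its concentration at 259 nm (extinction coefficient 15,400 per molar per centimeter) and keep it on ice.

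4. On the day, spin the protein for ten minutes, remeasure its concentration and bring working aliquots to room temperature to avoid bubbles. Bring 3 mL of protein, the remaining concentrated stock and 2 mL of ATP.

5. Run at 25 °C and 750 rpm, with one 0.4 µL injection that you discard, then eighteen 2 µL injections 150 seconds apart.

6. Allow about 75 minutes per run with cleaning. Plan a water check, a pilot titration, an ATP into buffer blank and three titrations at the final settings.

If the pilot saturates within a few injections, halve the ATP. If it never levels off, refill the syringe and continue into the same sample. For tiny heats, double both concentrations or try 15 °C.

PII's three sites often show negative cooperativity, so try a sequential model, using trimer concentration, if identical sites fit poorly. With spare time, add 1 mM 2-oxoglutarate to both solutions, which should tighten ATP binding.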